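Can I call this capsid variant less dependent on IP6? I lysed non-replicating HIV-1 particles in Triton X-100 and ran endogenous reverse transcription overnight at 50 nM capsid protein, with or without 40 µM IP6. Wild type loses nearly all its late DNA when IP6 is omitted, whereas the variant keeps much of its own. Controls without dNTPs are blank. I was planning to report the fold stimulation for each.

Yes. Divide late copies with IP6 by late copies without it, and compare the ratios across independent preparations. A denominator at background gives only a lower bound.

I would hesitate if you had opened the particles with less than about 2.5 µg/mL melittin at that input. Limited evidence suggests that such doses permit late DNA without added IP6, perhaps because leftover membrane protects the core. That calls for titrating melittin with and without IP6. Your Triton dissolves the envelope, however, so your comparison can go ahead as planned.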